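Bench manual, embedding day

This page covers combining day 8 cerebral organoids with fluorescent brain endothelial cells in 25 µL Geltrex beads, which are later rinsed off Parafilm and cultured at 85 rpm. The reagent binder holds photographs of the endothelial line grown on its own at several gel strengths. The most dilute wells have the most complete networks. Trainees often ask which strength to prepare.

1. Prepare 80% gel from 20 µL of Geltrex and 5 µL of cell suspension. Beads must withstand rinsing and shaking, and 60% is already fragile.
2. Do not reject this strength because of the photographs. The bead only carries cells temporarily, delivering them as it degrades to the organoid surface, where they build networks.
3. Count surviving beads and stain organoids for CD31 with each lot, because these thresholds are not widely tested. Use less gel only when organoid networks fall short and the weaker beads stay whole.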